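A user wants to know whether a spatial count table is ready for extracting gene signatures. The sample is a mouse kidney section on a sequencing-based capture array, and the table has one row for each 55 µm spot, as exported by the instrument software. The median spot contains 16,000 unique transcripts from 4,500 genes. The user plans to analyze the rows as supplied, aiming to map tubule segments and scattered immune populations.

**Diagnosis.** The spots can be used as supplied. Pooling into wider bins is needed when the units hold sparse cell fragments, as with 10 µm squares and a panel of a few hundred genes. In that situation, independent component analysis can assign components to lone genes. These spots each cover several cells and contain many thousands of transcripts, which gives related genes ample opportunity to vary together. Pooling them would sacrifice spatial detail.

**Action.** Remove off-tissue and damaged spots, normalize with sctransform, and run FastICA with roughly 100 components. Flip each component to make its most extreme weight positive, and keep those whose kurtosis is above 3. Standardize the gene loadings within each, then annotate it from its map and the genes with |z| ≥ 3. Combine redundant components, and discard technical or uninterpretable ones and those restricted to a few spots.

**Interpretation.** Cluster on the retained components to outline tissue compartments. Read immune populations from their component weights, since a spot containing immune cells will usually contain tubule cells too.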